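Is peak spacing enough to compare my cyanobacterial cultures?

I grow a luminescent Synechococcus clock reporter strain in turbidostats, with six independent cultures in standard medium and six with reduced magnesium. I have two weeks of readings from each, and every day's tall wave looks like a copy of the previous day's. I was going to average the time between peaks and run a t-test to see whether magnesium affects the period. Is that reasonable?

Yes, go ahead. Peak spacing can mislead when a faint rhythm lasts about three cycles and changes shape along the way. Troughs, crossings, or a cosine fit may then reverse the apparent effect, so each needs its own comparison. Your tall waves repeat unchanged for two weeks, which means any landmark will give essentially the same spacing. Calculate one mean interval per culture, run your t-test on those six values per group, and give the period difference with a confidence interval.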